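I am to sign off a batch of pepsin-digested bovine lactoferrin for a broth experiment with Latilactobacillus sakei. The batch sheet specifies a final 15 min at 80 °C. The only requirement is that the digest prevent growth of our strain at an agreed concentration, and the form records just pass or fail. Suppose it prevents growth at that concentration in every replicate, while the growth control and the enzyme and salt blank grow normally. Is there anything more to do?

I pause at the 80 °C step, because the way digestion ends can matter a great deal. There is an L. sakei strain against which heated digest has only about one twentieth the potency of digest stopped by slowly adding 1 M NaOH to pH 8.0. That becomes a problem when someone rejects a heated batch as too weak, or quotes its potency as the best the digestion can deliver. If this batch failed, I would remake it with the NaOH stop and test again.

Here, though, I am considering a pass. The heated material itself does the required job against the strain we will use, and growth in the blank shows that enzyme and salt alone do not explain the inhibition. A more potent version would clear the same threshold and earn the same word on the form. Nobody is asking me to rank batches or find the smallest possible dose.

Remaking it could not improve the answer. With those results, I will mark the batch as passed and release it.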